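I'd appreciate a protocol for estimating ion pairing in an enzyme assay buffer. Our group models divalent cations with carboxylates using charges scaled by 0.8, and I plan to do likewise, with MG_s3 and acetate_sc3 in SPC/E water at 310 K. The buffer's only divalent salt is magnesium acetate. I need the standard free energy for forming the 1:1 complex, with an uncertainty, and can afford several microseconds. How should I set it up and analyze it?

Your usual factor is suitable. Trouble with 0.8 arises when calcium is involved: these settings, combined with CA_3s, underbind Ca²⁺ and make magnesium look better by about 3 kJ/mol. You need only magnesium's affinity, which this very setup describes acceptably, so there is nothing to refit.

1. Build a water box containing one magnesium ion and one acetate, with a consistently scaled counterion to make it neutral. Leave room for the pair to separate fully, then equilibrate at 310 K.

2. Set up well-tempered metadynamics on two variables, the distance from magnesium to the carboxyl carbon and magnesium's water coordination. Use a switching radius of 0.275 nm. The second variable matters because magnesium releases its water slowly.

3. Allow about 3 μs. Look for repeated binding and unbinding, and for a free energy difference that stops drifting.

4. Reweight to obtain the distance profile W(r). Remove the radial volume contribution and set the profile to zero at large separation.

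5. Integrate over distances below 0.4 nm to get K = ∫4πr² exp[−W(r)/RT] dr. Then calculate ΔG° = −RT ln(K/V°), where V° is 1.661 nm³ for the 1 mol/L standard state.

6. Correct for ionic strength, so that your value and any experimental value beside it refer to the same conditions.

7. Repeat the integration with solvent-shared pairs included. Experiments differ in which pairs they detect, so give both values and identify the one appropriate to your comparison.

8. Confirm that directly bound carboxyl oxygens lie near 0.21 nm from magnesium. A clear departure is a reason to inspect your input files.

9. Estimate the sampling uncertainty from long blocks of the reweighted trajectory, and state the cutoff and corrections with the result.

Go ahead at 0.8 and report the magnesium affinity from that run.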